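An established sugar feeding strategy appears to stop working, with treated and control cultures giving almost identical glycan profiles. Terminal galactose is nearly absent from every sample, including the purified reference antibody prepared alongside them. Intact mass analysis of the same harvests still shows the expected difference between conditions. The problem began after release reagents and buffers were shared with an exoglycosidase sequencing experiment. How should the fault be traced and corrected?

The likeliest fault is β-galactosidase carried into a shared release reagent or buffer, stripping galactose during sample preparation. The reference antibody never saw the cultures, and intact mass still shows the difference, so the feeding strategy is working.

To confirm, prepare the reference with the suspect reagents and with an entirely fresh set, including water and PNGase F. Loss of G1F and G2F with a matching rise in G0F in the old set settles it. To locate the source, substitute each old component into the fresh set, one at a time. Check tube labels too, since an enzyme or digestion mix may have been mistaken for buffer.

If the fresh preparation also fails, repeat with clean pipettes, new consumables and fresh labelling and cleanup reagents. Run a prelabelled galactosylated standard directly as well, to check separation and peak assignment.

Discard all the shared open reagents, as more than one may be contaminated. Once the reference matches its historical profile, repeat the release from retained harvests or purified antibody. The affected glycan preparations cannot be rescued, and all results since the sharing began should be flagged. Intact or reduced mass can support process decisions meanwhile.

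To prevent a recurrence, keep single-use release aliquots apart from exoglycosidases, use filter tips, and make reference galactosylation an acceptance criterion for every batch.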